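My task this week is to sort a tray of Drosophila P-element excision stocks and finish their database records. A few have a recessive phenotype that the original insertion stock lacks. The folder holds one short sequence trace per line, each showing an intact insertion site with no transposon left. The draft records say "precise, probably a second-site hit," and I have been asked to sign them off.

I can't sign yet, because these traces clear only a few hundred bases. A tiny indel could sit 1–2 kb away without visibly shifting any band. I'll sequence overlapping products from homozygotes across the entire gene and promoter, going at least 2 kb each way from the site. The original insertion stock gets identical coverage, so I can discount inherited variants. Anything new, even outside coding sequence, stays a candidate and gets a fresh PCR. Few such lesions are documented, so I can't guess the odds. Meanwhile, I'll write "cause undetermined."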